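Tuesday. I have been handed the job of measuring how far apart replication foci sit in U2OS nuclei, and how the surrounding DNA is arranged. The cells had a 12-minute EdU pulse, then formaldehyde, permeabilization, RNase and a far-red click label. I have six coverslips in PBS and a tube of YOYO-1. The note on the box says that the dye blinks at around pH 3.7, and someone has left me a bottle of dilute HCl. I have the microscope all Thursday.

My first instinct is to swap in acidified water. If anything, I would expect low salt to swell the nuclei. In fact, a sudden drop shrinks fixed nuclei by something like 40% in volume within minutes and pulls neighboring foci tens of nanometers closer. That would corrupt the very distance I want. The figure has thin support and the mechanism is unknown, but a slow approach is much gentler and gives cleaner blinking.

So I will stain for an hour at 12 nM, wash, and seal in PBS with 10% glucose, 40 µg/ml catalase and 0.5 mg/ml glucose oxidase, mixed that morning so it starts neutral. The enzyme needs three to five hours to make enough acid, and a spare chamber will tell me the pH. When about 20% of the signal remains and single flashes appear, I can record at 488 nm and 1–2 kW/cm².

I also need confocal stacks before and after, for volumes, focus spacing and counts. Missing a tenth of the foci would nudge spacing upward, so I must not mistake that for swelling.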